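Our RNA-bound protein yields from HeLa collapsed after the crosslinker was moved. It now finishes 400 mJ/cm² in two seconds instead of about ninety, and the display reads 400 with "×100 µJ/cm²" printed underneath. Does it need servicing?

Probably not, because the setting is ten times too low. The display counts in units of 100 µJ/cm², so 400 means 40 mJ/cm². For 400 mJ/cm², enter 4000. The move may have cleared a stored setting.

That doesn't quite explain the timing, though. At your old output, 40 mJ/cm² should take about nine seconds, so if two seconds is accurate, check the sensor too.

1. Warm the lamps for a few minutes, then time an empty run at 4000 in energy mode. If it takes roughly ninety seconds, carry on as before.
2. If it finishes in about twenty seconds, the sensor is probably over-reading or has been displaced. Measure the dose at dish height with a 254 nm radiometer, and book a service if the readings disagree.
3. With the unit unplugged, check that all the tubes are seated and marked 254 nm, in case they were swapped during the move.

If the sensor is suspect, ninety seconds in time mode should approximate your old dose, provided the lamps and dish height are unchanged. Irradiate with the lid off and PBS removed, and keep the ice tray clear of the sensor.

Before a full prep, compare one irradiated dish with a no-UV control by blotting the captured fraction for HuR or hnRNP C. Treat samples made since the move as under-crosslinked.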